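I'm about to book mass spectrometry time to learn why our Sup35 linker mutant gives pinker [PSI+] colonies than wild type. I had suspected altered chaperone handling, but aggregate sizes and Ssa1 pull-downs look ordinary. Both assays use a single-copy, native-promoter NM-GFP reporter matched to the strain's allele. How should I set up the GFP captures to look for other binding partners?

The natural move is to scale up your existing captures, but that bait may have hidden the explanation you dismissed. An NM fragment can cancel a mutant's aggregate size change, even with your copy number, promoter and allele matching.

Before booking, compare reporter-free strains on a semi-denaturing agarose gel, with equal Sup35 expression and an antibody against Sup35 itself. Then make full-length baits with matching alleles and a small epitope between M and C. Run them alongside the reporter-free pair, and proceed only if any shift keeps its direction and approximate size.

Now revisit Ssa1, Sis1 and Hsp104. Pinker colonies suggest more soluble Sup35, so calculate binding as co-captured chaperone / [captured Sup35 × (1 − s)]. Here s is the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C, divided by that after 100°C.

Your reporter may prove harmless, since this interference is documented for only one deletion in one strong [PSI+] background. The untagged comparison will tell you before you pay for proteomics.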